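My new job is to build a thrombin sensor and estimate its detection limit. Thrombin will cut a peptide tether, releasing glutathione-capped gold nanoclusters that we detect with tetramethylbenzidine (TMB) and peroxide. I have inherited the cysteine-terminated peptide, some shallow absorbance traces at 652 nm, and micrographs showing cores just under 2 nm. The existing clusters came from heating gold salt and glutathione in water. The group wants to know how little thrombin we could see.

The natural move is to attach the peptide to our existing clusters and run a thrombin dilution series. That would build the detection limit around a weak catalyst. Without base, the synthesis runs near pH 2, whereas clusters grown at pH 10 oxidize TMB some thirty times faster. Size and ligand content barely differ, so the micrographs cannot reassure me. I need to fix the synthesis first.

For 20 mL, I will combine 14.72 mL water with 2.00 mL fresh 20 mM HAuCl₄ and quickly add 3.00 mL of 20 mM reduced glutathione. Next comes the decisive addition, 280 µL of 1 M NaOH. I will check for pH 10 and correct it before any heating.

The mixture then gets 24 hours at 70 °C and 500 rpm, without borohydride or ethanol, which reduce activity. After setting some aside, I will add peptide to about 0.5 mM in the crude product and continue at 70 °C for 12 hours. Cleanup takes three exchanges into phosphate-buffered saline on 10 kDa filters (5,000 × g, 15 minutes), followed by 0.22 µm filtration.

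The evidence is slim and the recipe is scaled up from 1 mL, so I want a small base-free control. I will compare purified, peptide-free portions at equal gold in TMB with 1 M peroxide at about pH 3, as neutral buffer would cost activity. I will use initial slopes at 652 nm minus a cluster-free blank, diluting if the traces bend. If the advantage is slight, I will recheck the growth pH and try several NaOH doses.

Only then will I run thrombin standards and thrombin-free blanks, estimating the limit as three blank standard deviations divided by the calibration slope. I must not promise thirtyfold here. A finished sensor may gain only severalfold in signal, and the peptide attachment route could affect that too.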